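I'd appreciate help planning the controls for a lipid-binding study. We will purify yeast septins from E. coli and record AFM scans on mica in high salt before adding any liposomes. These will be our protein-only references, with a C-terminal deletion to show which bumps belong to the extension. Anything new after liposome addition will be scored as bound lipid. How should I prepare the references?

Your references may already contain lipid. With none added, one yeast septin complex is known to show periodic side dots, probably lipid from the bacteria. Certain deletions erase them, but that cannot separate an extension from its load.

Extract equal portions of dotted and bare protein in chloroform and methanol, plus a portion spiked with no more than the dots' worth of lipid. Compare them by thin-layer chromatography with blank buffer and phospholipid and detergent standards. Use the label "protein-only" if the spike alone registers. Otherwise, write "no added lipid" and leave the bumps unassigned.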